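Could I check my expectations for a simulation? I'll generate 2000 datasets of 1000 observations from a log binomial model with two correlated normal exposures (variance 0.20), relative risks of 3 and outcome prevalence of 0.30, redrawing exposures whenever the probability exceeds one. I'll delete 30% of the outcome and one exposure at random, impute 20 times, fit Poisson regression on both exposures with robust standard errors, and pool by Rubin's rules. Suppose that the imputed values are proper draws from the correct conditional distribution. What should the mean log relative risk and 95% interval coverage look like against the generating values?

Redrawing exposures does more than keep probabilities legal, because it truncates their joint distribution and can shift the realised prevalence. However, selection depends only on the exposures, so the conditional risk and its coefficients are unchanged. Truncation could trouble a standard normal or logistic imputer, but you have stipulated the correct conditional distribution, which includes that boundary.

The Poisson fit could also introduce error of its own, since it assumes the wrong variance for a binary outcome. Its estimating equations need only the correct log-linear mean for consistency, and you have that. Robust standard errors repair the variance, and occasional fitted risks above one do not invalidate the slopes. With roughly 300 events and two exposures, small-sample bias should be slight. Because Poisson estimation is less efficient than the binomial likelihood, Rubin's variance need not be exact, but I would expect at most mild conservatism.

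You should see mean log relative risks close to ln 3, or 1.10, for both exposures, with coverage near 95%, perhaps slightly above. Monte Carlo variation alone allows roughly 94 to 96% with 2000 datasets. Intervals will be wider than before deletion, and fitting the undeleted datasets will confirm that the Poisson substitution contributes negligible bias.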